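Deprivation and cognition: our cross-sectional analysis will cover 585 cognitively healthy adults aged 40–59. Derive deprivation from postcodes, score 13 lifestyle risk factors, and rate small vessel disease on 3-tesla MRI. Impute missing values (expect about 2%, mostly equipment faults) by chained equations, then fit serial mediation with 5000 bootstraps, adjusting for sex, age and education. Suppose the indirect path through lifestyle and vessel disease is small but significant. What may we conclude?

The indirect effect is the product of three links: deprivation to lifestyle, lifestyle to small vessel disease, and vessel disease to cognition. A small value is expected when modest coefficients are multiplied, particularly in healthy middle-aged adults.

Imputation could distort that product if the missing values belonged disproportionately to people at high risk, in ways the recorded variables could not predict. Here only about 2% are missing, mostly through equipment faults that are unlikely to depend on a participant's health. The remaining few would have to be extreme and influential to change the result materially, so this is not a persuasive alternative explanation.

The more relevant limit is that everything is measured at one time. Lower longstanding cognitive ability could influence both residence and lifestyle, and childhood circumstances could affect all four measures. Adjusting for education removes only part of this, and modest residual confounding could account for a small path. Bootstrapping measures sampling uncertainty and cannot establish the order of events.

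The result therefore supports a small indirect association: after adjustment for sex, age and education, greater deprivation is linked to poorer cognition through a less favourable risk profile and more small vessel disease, assuming the coefficients run in those directions. It should be reported with its confidence interval as consistent with the proposed vascular pathway, and the imputation can stand as planned. Showing that deprivation causes decline, or that lifestyle change would prevent it, would require longitudinal or intervention data.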